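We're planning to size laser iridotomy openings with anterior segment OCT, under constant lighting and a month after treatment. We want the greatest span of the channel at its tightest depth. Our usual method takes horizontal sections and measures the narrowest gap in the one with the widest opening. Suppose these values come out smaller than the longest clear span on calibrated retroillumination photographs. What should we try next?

Best answer: Look at which directions each method can see. A photograph lets you lay a ruler at any angle, while a stack of parallel sections fixes the angle beforehand. For any elongated opening, that restriction tends to shorten the measurement, however carefully it is repeated.

This is established for macular holes, which are widest off the horizontal about three quarters of the time. Their horizontal readings run low enough to put borderline cases in the wrong size group. I would suspect the same of your iridotomies, and you might otherwise blame the photographs or call adequate openings too small. The size of any shortfall in the iris has to be measured, so don't import a retinal correction.

Try the definition used for a macular hole's minimum linear diameter: find the widest meridian, then take the narrowest gap within it. Centre about 24 radial sections on the opening itself, reject off-centre sets, and measure with equal horizontal and vertical scales. Divide the perpendicular gap by that value. If orientation is responsible, the worst discrepancies should occur in openings with low ratios and non-horizontal long axes, and should shrink with radial measurement. In that case, adopt the radial value.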